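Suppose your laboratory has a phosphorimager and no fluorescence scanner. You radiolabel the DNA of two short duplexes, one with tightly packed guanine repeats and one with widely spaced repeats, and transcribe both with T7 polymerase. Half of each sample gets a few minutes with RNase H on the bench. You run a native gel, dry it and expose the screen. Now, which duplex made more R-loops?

Read the answer from the lanes that received no nuclease. Add the counts in both R-loop bands and divide by the whole lane's counts. Why not count what the enzyme removed? Tightly packed repeats can fold the displaced strand into a stable quadruplex, letting some R-loops outlast mild digestion, whatever the label. You could get the order backwards.

To identify your bands, show that replacing GTP with ITP plus GMP abolishes them and that quadruplex-only DNA runs ahead. Not every laboratory finds this protection, so try timed digestions at 25 and 37 °C yourself.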